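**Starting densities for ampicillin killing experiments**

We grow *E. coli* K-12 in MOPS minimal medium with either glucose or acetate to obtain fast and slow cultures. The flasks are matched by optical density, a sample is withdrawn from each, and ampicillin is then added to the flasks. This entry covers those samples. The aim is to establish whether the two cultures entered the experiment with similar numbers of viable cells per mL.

Most people would dilute the samples and plate them on LB, and that is the right choice here.

1. Confirm from the label that the sample preceded the drug. Rich agar can miss wall-damaged cells after β-lactam treatment in minimal medium, particularly from fast cultures. Such survivors call for most probable number counting in their own medium, but these cells never met ampicillin.
2. Make tenfold dilutions promptly, because continued growth would raise the count. Mix well and change tips at each transfer to prevent carryover.
3. Spread 0.1 mL of three consecutive dilutions in duplicate, so that at least one dilution is countable.
4. Incubate overnight at 37 °C and count plates bearing about 30 to 300 colonies. Sparse plates are noisy, and colonies merge on crowded ones.
5. Multiply the mean count by the fold dilution and divide by 0.1 mL to obtain colony-forming units per mL.
6. Compare the densities directly across independent cultures. Cell size varies with growth rate, so equal optical densities need not mean equal numbers.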